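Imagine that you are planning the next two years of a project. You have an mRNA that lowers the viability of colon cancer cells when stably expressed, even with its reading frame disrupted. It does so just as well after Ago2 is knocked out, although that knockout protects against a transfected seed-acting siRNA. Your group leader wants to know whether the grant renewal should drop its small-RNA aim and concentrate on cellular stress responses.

Keep that aim until you have tested the knockout with seed-acting controls expressed just like your mRNA. An Ago2 knockout can ignore a transfected siRNA and still respond to an expressed shRNA. Why? Repression through a seed requires no cutting, so other Argonautes can do it. Sustained expression may help load them, though that is unproven. Laboratories have had mixed results, so compare both delivery routes yourself.

Start with at least two established seed-acting shRNAs and a scrambled hairpin. Match the vector, selection and schedule to your mRNA, and confirm expression. Within each genotype, measure everything against its own negative control.

Now look at the hairpins before anything else, because your decision rests on them. Have they stopped working while the mRNA carries on? That is evidence against RNA interference and a reason to redirect the grant. Are they still active? Then you can say only that these cells do not need Ago2 for the effect. You have neither excluded RNAi nor demonstrated it.

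In that case, delete Ago1 and Ago3 as well, rerun the controls and measure Ago4, since even a triple knockout may retain RNAi. Drosha and Dicer knockouts offer no shortcut, because fragments can load without those enzymes and seed effects can grow stronger. Try a second cell line too, where Ago2 may matter more.

Finally, ask what the Argonautes are holding. Capture all four with T6B, a peptide from TNRC6, and sequence the bound small RNAs alongside an empty-vector sample. Calculate the fraction of all reads that are 18–25 nucleotides long and come from your transcript. Read their seeds at positions 2–7, and test the abundant species as siRNAs. If you have seed-toxicity scores, compare the endogenous RNAs that rise with those that fall, remembering that any pattern is only a correlation.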